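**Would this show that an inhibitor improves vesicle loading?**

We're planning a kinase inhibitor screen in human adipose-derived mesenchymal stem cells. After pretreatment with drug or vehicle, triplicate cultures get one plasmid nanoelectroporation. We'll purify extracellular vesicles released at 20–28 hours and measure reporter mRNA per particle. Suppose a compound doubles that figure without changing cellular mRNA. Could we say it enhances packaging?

**Best answer**

Your ratio comes from one window long after the stimulus. Where responses wane, such a ratio can rise simply because the control wanes first. Low oxygen, for example, initially suppresses interferon in natural killer cells but seems to boost it after a week, probably because the controls divide and lose output.

Your vehicle cultures will also be well past their best. A compound that only delays loading could score as an enhancer, even while lowering total yield.

Don't count on export trailing expression. In these cells, both vesicle and cellular mRNA peak near 8 hours, and particle release near 12. Vesicle mRNA then declines fast although cellular levels hold. Run vehicle cultures with complete medium collections every 4 hours to 32 hours, and set your screening window from copies and particles together, starting with 0–16 hours. Repeat that time course for hits, comparing total copies and pooled copies per particle.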